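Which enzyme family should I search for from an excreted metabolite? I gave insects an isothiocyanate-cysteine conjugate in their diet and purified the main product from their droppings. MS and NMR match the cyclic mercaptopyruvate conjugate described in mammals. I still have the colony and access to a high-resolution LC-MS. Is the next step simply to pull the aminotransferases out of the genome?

First find out whether the insects excreted what you purified. Your compound, the hydroxy form, can arise spontaneously from a 4-amino analogue during solid-phase extraction and preparative HPLC. Transamination removes the cysteine nitrogen, whereas that analogue keeps it, suggesting oxidation to an imine and then ring closure. Steps 1 and 3 matter most.

1. Analyze fresh extract before any cleanup, with controls fed no conjugate. Look 0.984 Da below your product, at an earlier reversed-phase retention time. For sulforaphane, the amino and hydroxy [M−H]− ions are 295.025 and 296.009.

2. Repeat after every purification step, and reinject the amino fraction over time. A shrinking amino peak with a growing hydroxy peak shows conversion.

3. Feed conjugate prepared from [¹³C₃,¹⁵N]cysteine, since carbon labels cannot follow nitrogen. The amino form should gain four daltons and the hydroxy form three. They then share a nominal mass (299 for sulforaphane), so use retention times.

4. Watch for co-eluting cysteine conjugate. It shares a nominal mass with the amino form's ³⁴S isotopologue (297 unlabeled and 301 labeled for sulforaphane).

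5. For NMR material, freeze-dry the droppings, extract with pure water, and wash with dichloromethane to remove any co-eluting nitrile. Go straight to preparative HPLC and freeze-dry. Some conversion will still occur, and acid is not established as its cause.

6. If ¹⁵N is retained, favor enzymes that oxidize amino groups, such as L-amino acid oxidases. Before cloning, follow both products in tissue extracts with and without oxygen and a keto acid. Choose aminotransferases if even fresh samples and short incubations lack the amino form and turnover needs a keto acid.

If you find the analogue, draw it between the cysteine conjugate and the hydroxy form. Mark oxidation as proposed and the last step as spontaneous, possibly during workup, and note that hydroxy amounts may include converted precursor. This all rests on one beetle species and one isothiocyanate, with no enzyme identified, and both routes could coexist.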